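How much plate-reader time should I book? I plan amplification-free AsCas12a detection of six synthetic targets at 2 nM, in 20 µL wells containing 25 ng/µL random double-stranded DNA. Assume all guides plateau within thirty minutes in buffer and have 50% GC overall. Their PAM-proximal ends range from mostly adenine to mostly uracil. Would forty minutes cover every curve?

Best answer: Your estimate comes from an enzyme working without competition. Add rival substrates and the wanted reaction gets a smaller share. When DNA breaks are enzymatically labelled, for instance, natural nucleotides probably beat fluorescent ones to the ends, and short incubations miss breaks.

Your rivals are background sites with a PAM and matching seed. Forty minutes will probably truncate some curves, making sound targets look weak.

One correction factor won't do, because slowdowns differ severalfold despite equal expected decoy counts. Purine-rich, low-GC seeds tend to slow about 1.5-fold, and uracil-rich seeds most. Inspect the first eight spacer bases, and replace uracil-rich candidates with ones having five or more purines, mainly adenines. Run an open-ended triplicate pilot with background and no-target controls, then book for the slowest curve's plateau.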